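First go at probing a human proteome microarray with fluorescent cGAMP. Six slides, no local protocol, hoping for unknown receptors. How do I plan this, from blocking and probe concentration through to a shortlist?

I'd use one slide as a pilot, then run two with probe alone and two with probe plus excess unlabeled cGAMP, keeping one spare. Competition is your best filter, because many bright spots will be binding the dye or linker.

First check that your probe binds purified STING and is competed by unlabeled 2'3'-cGAMP, since the label can block binding. Use a red dye if you can, as background is lower. Don't rely on arrayed STING as your control, because membrane proteins may not be folded.

These are reasonable starting conditions, alongside the manufacturer's handling instructions:

- Block for an hour in 3% BSA in 25 mM HEPES pH 7.5, 150 mM NaCl, 5 mM MgCl2 and 0.05% Tween 20. Avoid milk and serum, which can contain nucleotide-degrading enzymes.
- Probe at 1 µM in the same buffer with 1% BSA for an hour in the dark. For competition, preincubate with 100 µM unlabeled cGAMP for 30 minutes and keep it present with the probe.
- Wash three times for about a minute in cold buffer, since small ligands dissociate quickly. Dip briefly in water, spin dry and scan immediately, using identical, nonsaturating settings. Never let slides dry earlier.

If the pilot has high background, drop to 100 to 300 nM. If it's blank, try 5 µM and shorter washes. If it stays blank on repeat, a photocrosslinking probe or a lysate pulldown with mass spectrometry is better suited to transient binding.

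Subtract local background, normalize each slide and calculate robust Z scores. Shortlist proteins with Z above 3 in both duplicate spots on both probe slides, and at least 50% signal loss with competitor. Spend the spare on dye alone or ATP/GTP competition, which flags general nucleotide binders.

Take the best 10 to 20 forward, and confirm with purified protein and unlabeled cGAMP by thermal shift or ITC. Order all slides from one print lot so the comparisons hold.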